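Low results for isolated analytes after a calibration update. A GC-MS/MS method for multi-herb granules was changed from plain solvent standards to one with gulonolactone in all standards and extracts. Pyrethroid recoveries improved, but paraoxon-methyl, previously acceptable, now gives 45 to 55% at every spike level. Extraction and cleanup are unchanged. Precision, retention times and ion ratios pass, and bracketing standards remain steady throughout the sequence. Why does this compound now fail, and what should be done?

Gulonolactone and the herbal matrix together are probably suppressing paraoxon-methyl during measurement, even while the pyrethroids improve. The mechanism is uncertain.

To confirm, spike blank matrix before extraction, before cleanup and after cleanup, and run each against solvent standards, with and without protectant. If the final spike reads low only with protectant, measure this oxon by protectant-free injection, matrix-matched calibration with equal protectant concentrations, or standard addition. Also compare fresh and aged vials for degradation.

If it reads near 100% with protectant, the other two locate a preparation loss. For cleanup losses, reduce PSA or carbon, shorten contact and acidify promptly, since this oxon is base-sensitive. For extraction losses, hydrate fully and extract cold with buffering. Should a consistent loss remain, validate procedural calibration or a labelled analogue added before extraction.

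Keep the protectant for the pyrethroids, but revalidate every analyte, especially fenchlorphos oxon. Don't report paraoxon-methyl until independent spikes at the limit give 70 to 120%. Hold and retest lots reading above roughly half the limit since the change.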